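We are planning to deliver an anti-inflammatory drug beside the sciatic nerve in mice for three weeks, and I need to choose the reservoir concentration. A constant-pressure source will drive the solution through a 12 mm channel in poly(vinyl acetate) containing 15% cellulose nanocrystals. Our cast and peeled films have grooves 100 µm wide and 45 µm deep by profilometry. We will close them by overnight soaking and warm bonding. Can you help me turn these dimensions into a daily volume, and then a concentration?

Hold off on the concentration, because those dimensions will not survive. Peeled films retain only about a quarter to a half of their depth through soaking and bonding. Halving the height cuts predicted flow roughly sevenfold, so you could underdose badly and conclude that the drug does nothing.

First, change to a mold with ridges about 50 µm wide. The hydrated composite is soft enough for adhesion to hold the roof against the floor, and 100 µm channels can close in the body even when made as described below.

Second, cast your dimethylformamide dispersion and vacuum-dry it for one week at 60 °C. Keep it on the PDMS mold, sandwich the pair between PTFE sheets, and heat-press for one hour at 90 °C. This is what lets the channel withstand sealing. The load has not been established, so use the lightest that keeps test pieces open after bonding, and accept a little lost depth. Give the cover the same pressing on its flat slab.

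Third, cool and release the films. Water droplets help with brittle ones, which then need 30 minutes under vacuum at 60 °C. Soak both layers in deionized water overnight at 20 °C, align them, and bond for 15 minutes at 50 °C.

Fourth, blow air through each device under water, rejecting any that fail to bubble at the outlet or that bubble elsewhere.

Fifth, cut bonded spares and measure height h and width w. Estimate flow as Q ≈ ΔP·wh³(1 − 0.63h/w)/(12μL), with pressure drop ΔP, viscosity μ and length L. This is rough for distorted channels, so confirm it by collecting fluid at 37 °C. Divide the desired daily dose by the confirmed daily volume to get your concentration.

Support for weeks of delivery at 50 µm is limited, and the width limit shifts with depth, cover thickness and wet stiffness. Track reservoir volume and recheck flow at explant.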